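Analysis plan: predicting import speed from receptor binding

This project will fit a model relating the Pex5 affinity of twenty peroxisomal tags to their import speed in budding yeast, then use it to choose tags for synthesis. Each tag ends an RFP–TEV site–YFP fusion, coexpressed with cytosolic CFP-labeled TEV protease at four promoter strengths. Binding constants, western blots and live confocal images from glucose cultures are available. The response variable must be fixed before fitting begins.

The response will be the fraction of RFP reaching peroxisomes, estimated by microscopy. Intact-band percentage is unsuitable because protease probably enters attached to its substrate and cleaves reporter that has already arrived. This could erase a tenfold spread and make affinity appear irrelevant.

YFP will define peroxisomes. From background-corrected, unsaturated images, we will obtain B, the ratio of mean RFP intensity in peroxisomes to that in cytosol. Because intensity reflects concentration, it will be weighted by volume:

f = Bv/(Bv + 1 − v), with peroxisomal volume share v = 0.0085.

Thus, puncta twenty times brighter than the cytosol hold only about 15% of the RFP.

The fit will use one protease level, matched by CFP, at which both compartments are measurable. Controls must show punctate RFP without protease and diffuse RFP without a tag.

Absolute fractions are approximate, so we will repeat the fit across plausible values of v. Protease entry has not been shown directly, and we will plot intact-band percentage against f to look for the expected shortfall.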